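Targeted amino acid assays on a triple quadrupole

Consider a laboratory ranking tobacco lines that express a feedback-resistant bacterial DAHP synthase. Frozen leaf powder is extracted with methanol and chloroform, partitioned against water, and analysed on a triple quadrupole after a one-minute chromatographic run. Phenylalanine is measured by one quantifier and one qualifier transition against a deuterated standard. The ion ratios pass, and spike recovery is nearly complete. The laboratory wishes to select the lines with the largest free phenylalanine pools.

A phenylalanine signal from such leaves can include arogenate, which becomes phenylalanine both in unbuffered extracts and inside the mass spectrometer. Water partitioning converts about half the arogenate, so the lines richest in it gain most and the ranking may be wrong. Spikes and deuterated standards reveal only losses. Qualifier transitions also pass, because the converted material fragments as phenylalanine does.

The remedy requires both an alkaline extract and a real chromatographic separation.

1. Extract 30–40 mg of frozen powder for one hour on ice in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline.
2. Centrifuge for 5 minutes at 20,000 × g and 4 °C.
3. Combine 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. This is the decisive step, holding conversion to about 5% or less.
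4. Vortex for 5 minutes, centrifuge again, and freeze-dry up to 250 µL of the upper phase.
5. Redissolve in 100 µL of 80% methanol containing 1 mM NaOH.
6. Replace the short run with a zwitterionic HILIC gradient of acetonitrile and water, containing 5 mM ammonium acetate and 0.2% acetic acid.
7. Monitor the negative-mode transitions from m/z 164 across a window wide enough for two peaks. Assign phenylalanine by its standard's retention time. The later peak is arogenate and must be integrated separately.
8. Prepare a second aliquot with water and without NaOH. Higher phenylalanine accompanied by lower arogenate demonstrates conversion.

The overestimate can reach about sixfold, but that figure rests on limited evidence from arogenate-rich Arabidopsis leaves. It will be smaller where arogenate is scarce relative to phenylalanine, so the last step should always be included for new material. Lines are then ranked on the resolved phenylalanine peak from the alkaline preparation.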